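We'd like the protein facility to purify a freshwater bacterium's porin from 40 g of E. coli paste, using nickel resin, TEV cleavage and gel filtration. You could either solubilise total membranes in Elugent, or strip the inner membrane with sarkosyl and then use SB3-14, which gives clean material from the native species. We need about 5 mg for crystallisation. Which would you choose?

We'd start with the first. The second buys purity with an extra treatment that has been validated only in another host, and such a treatment can cost you the ability to dissolve the target afterwards. Here that could leave most of your porin in the pellet, where it would pass for misfolded protein.

Sarkosyl can do this to a porin expressed in E. coli despite working in the native species. The evidence is limited to one protein and the reason is unknown, so we'll first blot small extractions with and without it. We'll also check cleavage, because SB3-14 can inactivate TEV protease.

Unless that pilot favours another route, we'll extract total membranes overnight at 4 °C in 5% Elugent, spin at 100,000 × g for an hour, and dilute fourfold for nickel binding. The columns will remove the inner membrane proteins.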